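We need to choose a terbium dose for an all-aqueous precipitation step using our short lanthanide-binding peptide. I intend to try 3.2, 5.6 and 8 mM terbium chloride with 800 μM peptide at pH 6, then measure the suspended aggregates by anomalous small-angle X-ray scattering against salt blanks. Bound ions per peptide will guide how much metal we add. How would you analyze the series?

What catches my eye is that every dose supplies excess metal, from four to ten ions per peptide. Under those conditions, treating the aggregates as homogeneous spheres exaggerates binding by roughly a factor of ten, blanks notwithstanding. The probable cause is unbound salt concentrating in the particles, which that model must count as the peptide's. You would be basing your process on capacity the peptide doesn't have.

At each dose, fit spheres composed of a peptide–terbium complex, a distinct terbium chloride phase and water. Use the nonresonant, cross and resonant terms in a single fit. Adjust the complex's metal-to-peptide ratio, both solute phases' densities and volume fractions, and the particle concentration and size distribution.

All three doses lie in the range where this works. Expect around two ions per peptide, counting those outside the binding pocket. These are model-dependent estimates, because the phases can partly substitute for each other in the fit. Plot only the complex's ratio against added terbium, and make your dosing choice from that plot.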